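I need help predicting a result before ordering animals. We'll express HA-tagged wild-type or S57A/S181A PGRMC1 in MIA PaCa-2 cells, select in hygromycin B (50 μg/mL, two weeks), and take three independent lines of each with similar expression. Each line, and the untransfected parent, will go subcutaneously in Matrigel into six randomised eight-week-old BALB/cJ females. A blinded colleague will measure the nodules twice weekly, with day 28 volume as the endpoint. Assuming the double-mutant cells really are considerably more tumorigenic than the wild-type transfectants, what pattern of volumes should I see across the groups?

A difference in tumorigenicity can only appear as a difference in volume if the host lets the cells grow. MIA PaCa-2 is a human line, and BALB/cJ mice are fully immunocompetent. They are easily confused on an order form with BALB/c nude mice, but they have a normal thymus and working T and B cells, and will reject human cells.

Complement, macrophages and NK cells will begin attacking the graft in the first few days, and a strong T cell and antibody response will follow within roughly one to two weeks. Matrigel supports early survival but does not protect against that response. Nor is a growth advantage from mutant PGRMC1 likely to overcome it, because the mutant cells carry the same broad array of foreign antigens as the others. Independent lines, randomisation and blinding are all worth keeping, but cannot recover a difference when every graft is destroyed.

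You may still feel small nodules at the first few measurements. These will consist of Matrigel, surviving cells and inflammatory infiltrate, so any early differences would be poor evidence of tumorigenicity.

To test your hypothesis, order an immunodeficient strain such as athymic nude, NOD-scid or NSG. In those hosts, your assumption predicts that the three double-mutant lines will generally produce larger tumours than the three wild-type lines, with the parent providing a reference. Treat the line as the unit of replication for that comparison.

In BALB/cJ as planned, expect small early nodules in all seven groups that stall and regress, leaving little or no measurable tumour at day 28 and no meaningful separation between mutant, wild type and parent, even if the mutant really is much more tumorigenic.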